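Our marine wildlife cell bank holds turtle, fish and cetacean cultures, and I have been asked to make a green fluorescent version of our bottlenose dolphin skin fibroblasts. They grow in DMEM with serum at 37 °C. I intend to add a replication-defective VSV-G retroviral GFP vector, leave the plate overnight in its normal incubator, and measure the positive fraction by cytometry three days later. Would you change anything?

Your plan is fine as it stands. With wildlife cultures, I check whether the normal incubator would mean a cool infection. That matters for loggerhead turtle skin fibroblasts, which this kind of vector transduces poorly at their 26 °C growth temperature and much better during a night at 37 °C. Your dolphin cells are mammalian and already live at 37 °C, which suits both vector uptake and the vector's enzymes. There is no reason to shift them or to run a temperature series.

1. Seed the cells the day before so that they are subconfluent and dividing when the vector arrives.
2. Add the vector under biosafety level 2 conditions, leaving one well without it to set the fluorescence gate.
3. Incubate overnight at 37 °C and feed with fresh medium in the morning.
4. Three days later, harvest the cells, exclude dead ones with a viability dye, and record the GFP-positive fraction.

Go ahead with the same incubator for infection, recovery and expansion.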